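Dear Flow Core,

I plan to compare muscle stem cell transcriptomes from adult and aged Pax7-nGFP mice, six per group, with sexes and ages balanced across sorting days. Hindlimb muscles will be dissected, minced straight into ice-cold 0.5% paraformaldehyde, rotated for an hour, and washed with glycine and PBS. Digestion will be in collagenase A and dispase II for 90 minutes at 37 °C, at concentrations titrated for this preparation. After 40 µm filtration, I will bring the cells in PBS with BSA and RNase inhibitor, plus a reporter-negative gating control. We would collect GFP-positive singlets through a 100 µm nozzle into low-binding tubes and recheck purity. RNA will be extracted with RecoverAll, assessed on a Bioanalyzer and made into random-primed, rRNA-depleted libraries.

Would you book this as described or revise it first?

Let's start with the RNA inside a quiescent stem cell, still sitting on its fibre. Ninety minutes of warm digestion would normally replace part of that message with stress and activation transcripts. Here, though, we mince straight into cold paraformaldehyde, so transcription should stop well before the enzymes arrive. Glycine and washing then remove the free fixative that could otherwise keep crosslinking.

Now the cell has to get out. Fixed muscle is harder to digest, and aged muscle carries more collagen, so we could leave some old stem cells on the filter. But the fixation is light and the enzymes were titrated for this preparation. Some recovery bias accompanies any dissociation, and nothing here suggests that harsher digestion would help. Once released, these small cells pass easily through 40 µm mesh.

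At the sorter, we need the label to have stayed put. Nuclear GFP should remain in place and fluorescent after 0.5% paraformaldehyde, with no alcohol or detergent to strip it. Fixation and age can both raise autofluorescence, but the reporter-negative control sets the background, and broadly fluorescent debris can usually be separated from GFP during normal gating. Singlet selection and the purity check limit passengers, while RNase inhibitor, BSA and low-binding tubes protect against degradation and sticking.

Extraction is where we could most easily lose the RNA, because crosslinked molecules would be discarded with the protein in an ordinary preparation. RecoverAll is designed for fixed material and uses protease and heat to release them. What emerges may be fragmented, so poly(A) capture would favour the 3′ ends. Random priming with ribosomal depletion avoids that, and the Bioanalyzer shows whether one age group has fared worse. We will also collect unspliced RNA, but intronic reads are expected in both groups.

I would book this as described. I am fairly confident in it, because the later steps all suit fixed cells, and the remaining risk of modest yield from aged muscle does not justify a revision.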